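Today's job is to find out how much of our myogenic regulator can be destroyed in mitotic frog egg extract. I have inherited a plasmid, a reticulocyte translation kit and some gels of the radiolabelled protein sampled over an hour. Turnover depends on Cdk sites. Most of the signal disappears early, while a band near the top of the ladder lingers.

Reticulocyte lysate can phosphorylate a protein during translation. That could speed mine toward a hyperphosphorylated form that escapes destruction, so direct addition might understate the degradable share. I will treat half the translation with bead-bound alkaline phosphatase for 30 minutes at 37°C, pass both halves through desalting spin columns to remove any beads, and compare them in one extract. I will sum all bands and divide by the time-zero sum. A smaller final residue after treatment would reveal the bias. It is known from only one protein, so if the halves agree I will skip the treatment.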